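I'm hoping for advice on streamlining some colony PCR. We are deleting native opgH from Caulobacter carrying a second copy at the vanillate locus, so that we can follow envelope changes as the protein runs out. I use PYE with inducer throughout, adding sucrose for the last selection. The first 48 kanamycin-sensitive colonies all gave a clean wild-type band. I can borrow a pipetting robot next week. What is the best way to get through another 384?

Postpone the robot and remake the strain on M2G minimal medium. After 48 misses, the deletion frequency is probably below about 6%, and on PYE it may be essentially nil. Established OpgH depletion strains do grow normally on induced PYE, which makes this problem easy to overlook.

First, confirm that your second copy is intact. Then start again from the transformation, because changing only the sucrose plates might miss the stage that matters. Put 0.5 mM vanillate in all your M2G, and stay on it for recovery, selecting integrants, outgrowth, counterselection and patches. Incubate at 30°C and judge plates by colony size, usually after three to five days.

About 24 PCRs with primers outside the homology should be enough for a first pass. Positive clones should look normal when induced. Once washed into PYE without vanillate, they should bulge near the stalked pole in roughly five hours.

Low osmolarity is the leading suspect in PYE, but M2G also alters nutrients and growth rate. Simply salting your PYE is therefore not a validated shortcut.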